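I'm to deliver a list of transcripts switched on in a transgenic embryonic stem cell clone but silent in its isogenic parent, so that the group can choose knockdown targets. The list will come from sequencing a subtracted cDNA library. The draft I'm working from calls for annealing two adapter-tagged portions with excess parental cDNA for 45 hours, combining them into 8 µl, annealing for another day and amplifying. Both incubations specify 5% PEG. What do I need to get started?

PEG is still at 5% after a 45-hour first step, and that catches my eye. Past about 18 hours, that concentration leaves an embryonic stem cell subtraction with no amplifiable library, so I'd have no sequences and no targets. Using 15% for the second hybridization restores amplification and improves enrichment more than tenfold for a transcript the parent lacks, such as the transgene's. I'll amend the draft: add 2 µl of 55% PEG to the 8 µl at pooling, don't denature again, and anneal for 24 hours.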